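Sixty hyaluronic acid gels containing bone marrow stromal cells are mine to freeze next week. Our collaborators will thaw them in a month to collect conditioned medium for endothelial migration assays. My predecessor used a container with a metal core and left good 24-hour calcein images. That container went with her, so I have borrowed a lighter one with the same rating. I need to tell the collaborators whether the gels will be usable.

I cannot promise that from a rating, since cooling times can vary roughly threefold among 1 °C/min containers. I will run the borrowed one four times with my intended load and a logger probing one blank vial, aiming for half an hour from −10 to −40 °C.

Repeating her images could miss injury that emerges later. I will culture thawed test gels through 96 hours beside unfrozen ones, watching for low IL-8, stagnant cell totals and delayed death. The link to cooling speed is not firmly established, so I want both checks.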